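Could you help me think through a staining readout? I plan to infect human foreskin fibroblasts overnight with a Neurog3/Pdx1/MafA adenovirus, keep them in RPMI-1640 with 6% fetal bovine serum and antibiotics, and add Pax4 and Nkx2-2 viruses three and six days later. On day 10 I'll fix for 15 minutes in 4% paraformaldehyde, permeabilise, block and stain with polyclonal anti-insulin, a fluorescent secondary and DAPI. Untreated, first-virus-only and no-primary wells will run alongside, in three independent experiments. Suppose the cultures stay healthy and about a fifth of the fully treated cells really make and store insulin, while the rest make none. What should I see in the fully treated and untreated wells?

I'll trace the insulin that could reach my antibody, starting with the medium. Serum contains bovine insulin, which a polyclonal antibody will probably recognise, and cells can take it up. To create false positives, they would have to accumulate enough to resemble a hormone store. Yet 6% serum supplies only roughly picomolar to tens of picomolar insulin, around a hundred thousand times less than typical insulin-supplemented media, and healthy fibroblasts degrade what they internalise. Dying cells can concentrate insulin from rich media, but I have neither dying cultures nor a supplement. Insulin released by producing neighbours would likewise be diluted, washed away or degraded after uptake.

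Next I'll follow the hormone made inside a converted cell. It passes as proinsulin through the endoplasmic reticulum and Golgi into storage vesicles. Some is secreted and lost, but these cells are stipulated to store it. Incomplete processing would hardly reduce the count, because polyclonal anti-insulin generally recognises proinsulin too, although this means that staining won't prove maturation.

Could the store escape during staining? Fifteen minutes in 4% paraformaldehyde crosslinks it adequately before permeabilisation, and a monolayer presents little barrier to antibodies. I might miss the weakest producers, but I see no reason to lose a substantial share. DAPI then counts producers and non-producers alike.

I should see about a fifth of the cells in fully treated wells with clear cytoplasmic insulin staining, probably punctate or concentrated near the nucleus and variable in brightness. The remaining four fifths should be at background. Untreated wells should show DAPI-positive nuclei with essentially no insulin-positive cells, looking much like the no-primary wells.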